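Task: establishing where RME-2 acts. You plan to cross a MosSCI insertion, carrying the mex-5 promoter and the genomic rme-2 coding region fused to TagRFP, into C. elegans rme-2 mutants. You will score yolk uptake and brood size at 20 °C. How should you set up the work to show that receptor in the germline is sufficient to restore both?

Check the intestine before interpreting rescue. This kind of construct rescues the mutant but can also give gut signal, so the promoter alone cannot tell you where it acts.

1. Mount transgenic and untagged adults of the same age side by side. Image whole animals in red and green with identical settings.
2. Examine gut cells distant from the gonad. Their granules autofluoresce, so always judge against the untagged animals.
3. If brightness and pattern match, treat the glow as autofluorescence and score rescue. A clear excess confined to red means tagged product is present.
4. To remove real signal, first try rme-2 cDNA with synthetic introns at the same locus. GATA sites in the native introns are a possible cause, though the promoter fragment or insertion site could be responsible instead.
5. Repeat the imaging, confirming that the germline stays as bright. If gut signal remains, investigate the promoter, other retained sequence, the locus or protein arriving from the germline.

Claim germline sufficiency once yolk uptake and brood size recover in a line without the gut signal.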